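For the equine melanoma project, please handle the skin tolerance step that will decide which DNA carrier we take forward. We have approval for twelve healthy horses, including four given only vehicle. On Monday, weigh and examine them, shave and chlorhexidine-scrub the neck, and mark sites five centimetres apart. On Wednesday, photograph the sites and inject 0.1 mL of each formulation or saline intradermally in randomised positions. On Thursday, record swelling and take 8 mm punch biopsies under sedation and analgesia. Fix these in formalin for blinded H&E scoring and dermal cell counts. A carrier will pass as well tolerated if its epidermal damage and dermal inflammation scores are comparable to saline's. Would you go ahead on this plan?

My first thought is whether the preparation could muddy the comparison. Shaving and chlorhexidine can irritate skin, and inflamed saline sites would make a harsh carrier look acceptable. The wait helps only if the skin heals at the scale I am scoring, so I need to ask how it will look under a microscope on Thursday. Reasoning raises that doubt, but the answer had to be learned by taking biopsies. Shaved, chlorhexidine-scrubbed horse skin can look healthy after several days while still carrying small ulcers and inflammation around dermal vessels. The evidence is limited and does not say whether the razor or the scrub matters more. Photographs could miss this damage, and blinding or randomising cannot remove an injury shared by every site. A harmful carrier could therefore score like saline and pass.

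I will replace Monday's shave and scrub with gentle clipping and a mild cleanse, shaving only at biopsy so that inflammation has little time to develop. To check that this works, I will arrange to sample untouched skin alongside prepared, uninjected skin. If preparation alone still causes ulcers, I will report epidermal tolerance as unresolved.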